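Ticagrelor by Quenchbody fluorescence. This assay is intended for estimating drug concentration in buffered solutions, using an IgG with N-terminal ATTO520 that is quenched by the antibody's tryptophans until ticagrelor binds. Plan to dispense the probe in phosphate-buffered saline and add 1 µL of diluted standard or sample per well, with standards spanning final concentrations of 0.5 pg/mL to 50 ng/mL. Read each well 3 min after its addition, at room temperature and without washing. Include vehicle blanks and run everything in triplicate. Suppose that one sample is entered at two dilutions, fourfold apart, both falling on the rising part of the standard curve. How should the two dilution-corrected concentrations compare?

Expected result. The two dilution-corrected concentrations should agree within the precision of the assay. The more dilute entry will fluoresce less and interpolate to about one quarter of the concentration of the other, and multiplying each by its dilution factor will return the same value. For example, wells reading 400 and 100 pg/mL at overall dilutions of 1,000-fold and 4,000-fold both give 400 ng/mL.

Basis. Ticagrelor binding moves ATTO520 away from the quenching tryptophans, so fluorescence rises with the drug concentration in the well. The raw signals will not differ fourfold, because the quenched probe has a baseline and the response is saturable. Subtract the vehicle blank, fit the standards with a four-parameter logistic curve, and convert each signal to a concentration before correcting for dilution.

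Read time. Binding might not have reached equilibrium at 3 min, particularly at low concentrations. This would bias the comparison only if samples and standards were read at different stages of the reaction. Here, every well has the same probe, buffer, temperature and interval after addition. A sample well therefore develops to the same extent as a standard of equal concentration, and any shortfall is already built into the curve, even if it varies with concentration. Dye movement after binding is fast on this timescale, and a timing error of a few seconds in 180 would change even a steadily rising response by only a few percent. The 3 min read is suitable as planned.

Reporting. Expect some scatter from the 1 µL additions and the curve fit, with differences of roughly 10 to 20% being unremarkable for this kind of assay. Average the triplicates at each dilution, and report the mean of the two corrected values as the sample's ticagrelor concentration.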